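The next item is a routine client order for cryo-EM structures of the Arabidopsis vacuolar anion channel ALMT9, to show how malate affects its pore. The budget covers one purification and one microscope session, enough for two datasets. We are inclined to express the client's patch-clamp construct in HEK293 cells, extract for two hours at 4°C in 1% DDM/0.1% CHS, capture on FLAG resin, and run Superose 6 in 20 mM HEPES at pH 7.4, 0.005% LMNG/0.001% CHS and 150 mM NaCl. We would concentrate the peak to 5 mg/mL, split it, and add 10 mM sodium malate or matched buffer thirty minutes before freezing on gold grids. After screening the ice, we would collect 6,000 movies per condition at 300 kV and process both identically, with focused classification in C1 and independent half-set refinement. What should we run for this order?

We need malate to reach the pore and change it, so what else could be sitting there? Chloride is fifteen times more abundant, but malate activates chloride currents through this channel, so their coexistence is appropriate. Thirty minutes should be ample for binding, and 10 mM malate far exceeds our tens of micromolar protein. The construct conducts, and classification in C1 should preserve asymmetric features. We lack a membrane voltage, which limits what we can call open but still allows a comparison.

CHS is harder to dismiss. We would extract for two hours in roughly 2 mM of a sterol carrying a succinate group, a fair imitation of part of malate attached to a greasy anchor. Even in the final buffer, it makes up nearly a third of the added amphiphile molecules. If the pore has openings toward the membrane, CHS could enter, pair with the basic residues that bind anions, and displace native lipids involved in gating. Because it concentrates in the micelle and arrives first, more malate or a longer incubation might not dislodge it.

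We could then get two sharp, nearly identical maps of a pore obstructed by our own additive. Matched buffer would not expose that, and classification cannot recover a state that is absent. We cannot be sure CHS binds there, and omitting it risks some stability. However, instability should show on Superose 6 or during ice screening, whereas an occupied pore would appear only after the session was spent. LMNG should also support the protein better than DDM alone.

We will therefore change the detergent scheme to LMNG without CHS throughout, extracting in 1% and reducing to 0.005% for the FLAG washes and Superose 6. The split into malate and matched buffer, the 6,000 movies per condition and the identical processing go ahead as proposed.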